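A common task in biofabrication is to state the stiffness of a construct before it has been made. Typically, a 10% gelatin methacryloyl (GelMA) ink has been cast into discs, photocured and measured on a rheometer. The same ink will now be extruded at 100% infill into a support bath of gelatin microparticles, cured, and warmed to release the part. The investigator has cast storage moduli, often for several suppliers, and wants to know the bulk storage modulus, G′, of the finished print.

The important detail is that the ink cures among particles that later melt. Some probably become trapped and leave pores throughout the gel. Full infill does not prevent this, because it describes only the nozzle's path.

Expect the print to be more than ten times softer than the casting. Modest corrections for dilution and porosity suggest about threefold softening and badly underestimate the loss. Fabrication route can matter more than supplier or degree of functionalization.

1. For planning, divide cast G′ by about 15 to 20. A 9 kPa casting suggests roughly 0.5 kPa, possibly less. Label this an order-of-magnitude estimate.
2. Remove the bath and measure prints alongside castings of the same ink under matched conditions. Suitable settings are 8 mm punches, sandpaper-faced parallel plates, 37 °C, 1% strain and 0.1 rad/s.
3. Repeat across about three independent print batches, recording extrusion pressure. Prints vary more than castings, so cast replicates understate the uncertainty.
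4. Hold samples in your culture medium for a day at 37 °C, then divide wet mass by freeze-dried mass. Phosphate-buffered saline can overstate this swelling ratio. A value about twice that of castings is consistent with severe softening. Do not convert it to modulus by concentration-squared scaling, which predicts only a fourfold loss.
5. Replace the planning factor with your measured ratio, and recheck it whenever the supplier, lot or bath changes.
6. If cells are included, measure again during culture, since vigorous growth can soften constructs within a week.

The factor rests on narrow evidence. It applies to highly functionalized GelMA printed pneumatically as slabs about 1 mm thick among particles about 13 µm across, and should not be assumed for other inks, other baths or printing in air. The pores are inferred, and dilution or reduced curing may contribute. Bulk G′ may also differ from the stiffness cells feel locally.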